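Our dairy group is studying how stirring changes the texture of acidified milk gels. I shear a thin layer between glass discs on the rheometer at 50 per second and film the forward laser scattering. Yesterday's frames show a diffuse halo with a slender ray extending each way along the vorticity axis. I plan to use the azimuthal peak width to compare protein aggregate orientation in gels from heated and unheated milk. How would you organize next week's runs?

Spend the first session without milk. The discs or optics can create those rays, and fitting them would make poorly oriented aggregates look sharply aligned. A change in disc position between loadings could even pass for an effect of heating.

Keep yesterday's beam position, exposure, gain, and any polarizers. Photograph the empty cell at several lower-disc angles spanning a full turn, then preferably at several upper-disc angles. You need the series because each angle samples different glass.

If rays appear, clean the optics or pick a clear angle before rerunning both gels. Use the blanks to define one sector mask for any persistent artifact, and treat the covered pixels as missing in both datasets. Then calculate azimuthal profiles over the same ring, clear of the beam stop. Compare widths only if the peaks reproduce and tolerate small mask changes. A peak hidden by the mask is unresolved.

Retain rays that never occur in blanks, outlast cleaning and reloading, and respond consistently to shear, since those can reasonably be assigned to micron-scale structure in the gel.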